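A heartworm larva raised in a dish wriggles normally but is stunted. It can be paralysed by far less drug than a larva of the same age from an animal, probably because it is frail. Doses chosen on it may be much too low.

Similarly, wheat that resists the fungal disease bunt outdoors can fail after long artificial chilling and greenhouse growth, probably because cold weakens some resistances. In both cases, a substitute environment exaggerates susceptibility.

Exercise.

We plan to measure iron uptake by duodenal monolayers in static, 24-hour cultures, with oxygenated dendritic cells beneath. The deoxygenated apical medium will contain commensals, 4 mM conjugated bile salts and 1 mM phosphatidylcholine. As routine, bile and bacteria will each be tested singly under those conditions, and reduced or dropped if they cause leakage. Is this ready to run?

Solution. The single tests are substitute environments, like the dish and the greenhouse, and may reject exposures that the intended culture tolerates. Experience with this model, though limited, adds something that neither analogy predicts. Bile and commensals can each destroy the barrier, yet leave it intact together, for reasons unknown. The rule could thus eliminate the very condition that works.

Revise it before running. Cross 0, 2, 4 and 8 mM bile, at 4:1 with lipid, with and without bacteria. Require only the combined wells to match hypoxic wells lacking both, by live/dead staining and Lucifer Yellow permeability. Select the passing dose nearest 4 mM.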